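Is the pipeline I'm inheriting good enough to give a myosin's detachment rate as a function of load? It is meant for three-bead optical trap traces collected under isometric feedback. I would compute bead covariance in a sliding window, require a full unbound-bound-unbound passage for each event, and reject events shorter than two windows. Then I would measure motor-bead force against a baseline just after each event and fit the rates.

It needs a check between detection and rejection. Requiring a full passage sounds safe, yet a covariance rise of a few milliseconds during an apparent attachment can still count as an ending. If myosin stays bound, I'd get shortened lifetimes, lose the smaller fragments and subtract a loaded baseline. This was noticed with human β-cardiac heavy meromyosin on a single instrument, and its frequency is unknown, so I need to look in my own traces.

I'll take every gap shorter than two windows and lay its motor-bead force over clear detachments at comparable load. Nearby unbound data will tell me what counts as baseline. Gaps near zero load won't be informative.

Where force stays up longer than real release allows, I'll merge, but only if the gap is under two windows and shows no return to baseline. Rejection and force measurement come afterward. Since this recipe isn't a proven improvement, I'll fit both lists and give the fraction merged.

I'll adopt merging where force holds, keep the inherited pipeline if gaps relax normally, and report both fits if they're too brief to judge.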